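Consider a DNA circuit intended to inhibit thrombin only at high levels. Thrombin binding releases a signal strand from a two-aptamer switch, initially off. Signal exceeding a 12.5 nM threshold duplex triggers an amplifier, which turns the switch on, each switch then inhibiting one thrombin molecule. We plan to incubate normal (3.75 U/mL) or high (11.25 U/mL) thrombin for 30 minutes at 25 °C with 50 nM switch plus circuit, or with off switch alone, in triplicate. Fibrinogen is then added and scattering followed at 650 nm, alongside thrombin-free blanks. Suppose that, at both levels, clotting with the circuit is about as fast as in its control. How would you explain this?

Start by converting the thrombin into molecules. At roughly 3,000 U/mg and 37 kDa, your levels are about 35 and 100 nM, and more if the preparation contains inactive protein that still binds aptamer. Thrombin binds the switch and releases signal, of which the first 12.5 nM is consumed by the threshold. The remainder can rebind the switch or reach the amplifier. However well that amplifier works, it can only turn on the 50 nM of switch you supplied.

At the high level, that leaves at least half the thrombin uninhibited, about 6 U/mL, which exceeds your entire normal dose. Fibrinogen then competes for the rest. Both arms could clot within tens of seconds, and with mixing delay and fibrin assembly contributing to the trace, a twofold activity difference at best could look small.

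The control also captures thrombin, because sensing requires binding. If the sensing aptamer covers the fibrinogen-binding exosite, the off switch already inhibits, leaving the circuit little to add. If it binds the heparin exosite, this effect should be modest. Your thrombin-free blanks cannot tell you which applies.

The signal could also stall, since strand displacement at nanomolar concentrations can take minutes to hours. That might explain the normal result, where 35 nM thrombin could otherwise cross the threshold and be largely inhibited. But you don't need a stalled circuit to explain the high result.

My leading explanation is therefore too little inhibitor at high thrombin, with the normal sample either remaining untriggered, as intended, or being similarly inhibited in both arms. Test a pre-activated switch against off switch and DNA-free thrombin, using a thrombin dilution series to calibrate the traces. If pre-activated switch barely delays clotting, raise it to a few hundred nanomolar and retune the threshold. If it delays clotting clearly, follow signal release and amplification by fluorescence.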